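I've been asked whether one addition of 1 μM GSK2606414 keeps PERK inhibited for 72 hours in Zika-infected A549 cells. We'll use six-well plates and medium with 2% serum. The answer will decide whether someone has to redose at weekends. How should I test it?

Three days is a long time to block one of several connected pathways. If a neighbour shifts too, its effects get credited to the named target. Here the neighbour is IRE1α, whose phosphorylation this drug partly lowers at 48 and 72 hours, though not at 24, and titration doesn't separate the effects. Assigning a phenotype would require phosphorylated and total IRE1α blots throughout.

But misplaced credit needs a phenotype to assign, and I have none. IRE1α may well dip without altering whether PERK is still off.

So I'll do the ordinary blot: mock and infected cells, with drug or vehicle, at 24, 48 and 72 hours. If PERK's slower-migrating band persists with vehicle and stays absent with drug, one addition is enough.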